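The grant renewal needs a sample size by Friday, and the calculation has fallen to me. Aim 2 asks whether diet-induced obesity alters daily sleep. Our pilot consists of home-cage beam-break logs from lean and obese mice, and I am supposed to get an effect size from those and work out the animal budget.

Everything hangs on that effect size. Converting motionless intervals to sleep could shrink a real difference toward zero, making me request far too many mice or abandon the aim. None of the 20, 30, 40 or 50 second cutoffs recovers the EEG result. An activity effect won't serve either, as diet can move sleep without moving activity in step.

The pilot therefore goes in as locomotor activity only. I'll budget for EEG/EMG and power for about one extra hour daily, the low end of what is expected, taking the variance from EEG recordings.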